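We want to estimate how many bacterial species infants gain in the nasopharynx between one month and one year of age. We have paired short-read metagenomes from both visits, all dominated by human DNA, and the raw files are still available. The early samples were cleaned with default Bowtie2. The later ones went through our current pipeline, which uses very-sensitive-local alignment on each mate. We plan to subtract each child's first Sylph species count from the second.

Start with how a count arises. A species is called when its supporting evidence passes a threshold T. Schematically, with B genuine reads and H misleading human reads, detection requires

bB + hH ≥ T,

where b and h are the fractions surviving the filter.

Local alignment accepts short matches, and discarding a pair when either mate matches gives two chances of removal. Both b and h can therefore fall. Species near T disappear, while abundant ones remain and keep Bray-Curtis dissimilarity small. Viral simulations measure neither fraction. Which term matters more is unresolved, so neither count is known to be correct.

Define the loss as L = 1 − (sensitive count / default count). In terms of default counts R, the planned subtraction gives

(1 − L) × R(late) − R(early).

L can be about two-thirds, enough to hide a tripling of richness. That size rests on narrow evidence, so measure it. Filter both visits both ways against T2T-CHM13, keep only intact pairs, profile identically and calculate L per sample. Then report each child's gain separately under each filter.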